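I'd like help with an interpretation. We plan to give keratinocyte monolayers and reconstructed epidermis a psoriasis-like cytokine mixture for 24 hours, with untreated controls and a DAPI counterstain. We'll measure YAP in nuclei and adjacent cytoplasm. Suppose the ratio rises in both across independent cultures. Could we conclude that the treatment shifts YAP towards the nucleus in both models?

You are following a mechanically sensitive protein across two architectures. Cells attached mainly to matrix and cells attached mainly to each other can respond in opposite ways, and a marker they share may conceal that. These cytokines raise myosin light chain phosphorylation in monolayers, even on soft gels, yet lower it in stratified epidermis, possibly because of that difference in attachment. Nuclear YAP rises in both.

Myosin phosphorylation may well fall in your tissue too. That would matter if YAP were your proxy for contractility, but you are asking where YAP is, and observing it directly in each model. Nothing myosin does can change that answer.

So yes, you could. Subtract background, divide mean nuclear by adjacent cytoplasmic intensity, compare each model with its own control, and report the shift in both.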